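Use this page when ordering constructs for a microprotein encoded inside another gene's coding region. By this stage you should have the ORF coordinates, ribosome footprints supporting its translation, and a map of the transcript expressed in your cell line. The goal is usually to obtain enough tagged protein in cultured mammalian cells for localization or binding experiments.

The customary order is just the ORF and its Kozak context, but this omits upstream sequence that may keep ribosomes from missing the start. The result can be ample mRNA without visible protein.

1. Order minimal, full native leader, and AUG-mutated native leader versions together. This is the key precaution, because native sequence can boost expression despite its upstream AUGs. Removing those AUGs may raise yield further.
2. Give them identical tags and 3′ ends, because downstream differences can confound the comparison.
3. Assay protein and RNA in cells by your project's delivery route. Gains seen with plasmids can dwindle with mRNA and turn into losses in lysate.
4. If the minimal version fails, tag a downstream product in another frame in each version. More of it alongside less microprotein, with RNA unchanged, suggests a bypassed start.
5. Disable the microprotein's AUG, because a genuine band should then disappear.

Support for this precaution is still sparse, and minimal constructs often work. Even so, complete the comparison before recording any candidate as unstable or untranslated.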